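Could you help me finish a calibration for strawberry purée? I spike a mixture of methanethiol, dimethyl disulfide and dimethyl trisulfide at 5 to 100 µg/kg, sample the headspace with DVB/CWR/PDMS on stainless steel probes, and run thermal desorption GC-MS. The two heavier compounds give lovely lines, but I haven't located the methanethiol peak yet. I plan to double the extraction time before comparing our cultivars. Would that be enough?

Your coating sits on stainless steel, and probes built that way can miss methanethiol even at hundreds of µg/kg. Extra time is unlikely to rescue it. The thiol may be oxidizing into your other two analytes, although that mechanism is unconfirmed, and your mixed standard would disguise this behind straight calibration lines.

Replace the probe with two devices, a thin-film SPME sheet and one glass-jacketed PDMS stir bar. Condition them in nitrogen at 230 °C for an hour, or three hours on reuse. Weigh 3 g of strawberry into a 20 mL vial, add internal standard, suspend both above the sample at a consistent depth, and seal. After 150 unstirred minutes at 40 °C, transfer them to one tube for splitless desorption up to 240 °C.

Success elsewhere has been uneven, so prove your own setup with about 10 µg/kg of methanethiol by itself, watching for any gain in disulfide or trisulfide. Look for a small peak, roughly a hundredth of their response. Then repeat all three calibrations in purée.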